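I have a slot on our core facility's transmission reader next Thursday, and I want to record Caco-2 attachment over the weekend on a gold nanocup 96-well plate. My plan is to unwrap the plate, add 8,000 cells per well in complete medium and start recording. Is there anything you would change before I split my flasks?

I'd change two things. Go up to 20,000 cells per well, because even 10,000 give a sparse signal. Also coat with polyethyleneimine (PEI), which beats bare gold, poly-L-lysine and collagen IV for both Caco-2 attachment and signal on these plates. Give the wells and blanks 50 µL at 100 µg/mL for two hours at 37°C, then two sterile-water rinses to clear the toxic unbound PEI. Findings vary among labs, so leave three seeded wells and some blanks bare on Thursday. If the coated wells show more signal, more coverage and healthy cells, stay with PEI.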